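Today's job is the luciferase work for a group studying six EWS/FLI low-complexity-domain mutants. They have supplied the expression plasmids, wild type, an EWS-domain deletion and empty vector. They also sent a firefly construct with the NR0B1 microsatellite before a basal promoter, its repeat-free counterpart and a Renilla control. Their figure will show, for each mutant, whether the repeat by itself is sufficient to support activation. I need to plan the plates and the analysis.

I know this kind of reporter causes trouble when a negative is taken to mean that the protein is inactive. An EWS-domain mutant can fail on the bare repeat, reach wild-type levels on the native promoter, and retain some endogenous function. That evidence is narrow, but for a general activity screen I would run both designs.

This figure asks whether the repeat by itself is sufficient. Leaving out the surrounding promoter is exactly what that question requires. A mutant that needs neighboring DNA would correctly score as a no, and native-promoter data could not change that answer. I will use the constructs as supplied.

1. I will check expression by immunoblot and adjust plasmid amounts until protein levels are comparable, keeping total DNA constant. Otherwise, a scarce protein could look like a weak one.
2. I will transfect all six mutants, wild type, the deletion and empty vector with the repeat reporter and Renilla, using replicate wells and independent transfections.
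3. I will run the same set on the repeat-free counterpart, to see any effect on the basal promoter or backbone.
4. For each reporter, I will calculate fold induction F by dividing firefly/Renilla by the same ratio with empty expression vector.
5. After confirming that wild type clearly induces the repeat reporter, I will express each mutant's activity on it as (F_mutant − 1)/(F_wild-type − 1).
6. I will set the background range from replicate variation in the deletion control.
7. I will score the repeat as sufficient when a mutant exceeds that range and its induction drops without the repeat. For mutants within the range, I will write that the repeat alone did not support detectable activation under these conditions.

The legend will name the repeat allele, basal promoter and cell line. That gives the group the answer they asked for, and I can seed cells tomorrow.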